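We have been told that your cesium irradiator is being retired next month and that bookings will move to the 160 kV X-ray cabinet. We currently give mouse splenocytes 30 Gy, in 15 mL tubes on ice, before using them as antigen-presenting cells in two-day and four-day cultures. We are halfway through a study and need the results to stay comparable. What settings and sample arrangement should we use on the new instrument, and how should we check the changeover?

Keep 30 Gy absorbed dose as your starting point, and compare both instruments before the cesium source goes. X-rays at this energy are somewhat more biologically effective per gray, but attenuate more steeply.

Use 160 kV with the cabinet's calibrated current and filter, commonly about 0.3 mm copper. Exposure time must come from the dose rate measured in your arrangement, so request an ion chamber or film check in a mock sample. At 1.2 Gy/min, for example, you would need 25 minutes.

Lay the sealed tubes horizontally in one layer at the center of the field, on top of a flat cold pack, since surrounding ice would shield them. Keep the volume, shelf and backing identical each time.

For the changeover, split one spleen preparation into unirradiated, 30 Gy cesium, and 20, 25 and 30 Gy X-ray groups. Using the same responders and an antigen titration, compare your usual readout and presenting cell survival at days two and four. Include splenocytes alone with mitogen to confirm that division is blocked.

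Run this three times and choose the dose that stops proliferation and best matches cesium, within limits set beforehand from your usual assay variation. Record the instrument for every experiment and keep controls concurrent. If no dose matches, prioritize the remaining critical comparisons while cesium is available.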